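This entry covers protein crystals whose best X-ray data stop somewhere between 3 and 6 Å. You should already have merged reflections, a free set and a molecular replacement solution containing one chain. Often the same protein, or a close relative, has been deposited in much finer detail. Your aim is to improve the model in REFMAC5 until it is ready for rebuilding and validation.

Such data arise when loose packing or disorder weakens high-angle diffraction, leaving few observations per atom.

1. Set MAKE HYDROGEN NO. Although riding hydrogens add no parameters, they typically worsen R free here by roughly half a point. This is unexplained and may depend on version, so check with paired runs.
2. Leave weighting automatic, because small fixed weights usually do worse.
3. Generate ProSMART restraints from high-resolution homologues with at least 75% identity and coverage, to supply missing detail.
4. Run 40 cycles using EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2, with jelly-body off. This draws the model towards the homologue.
5. Follow with 20 cycles of jelly-body restraints alone (sigma 0.01), so that it settles into your data.
6. Repeat with other homologues, since different conformations sometimes help.
7. To balance fit and geometry, choose the lowest Q = R free + c × (best MolProbity percentile − this run's percentile). Here c is the R free range divided by the percentile range, or zero if the percentiles are identical.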